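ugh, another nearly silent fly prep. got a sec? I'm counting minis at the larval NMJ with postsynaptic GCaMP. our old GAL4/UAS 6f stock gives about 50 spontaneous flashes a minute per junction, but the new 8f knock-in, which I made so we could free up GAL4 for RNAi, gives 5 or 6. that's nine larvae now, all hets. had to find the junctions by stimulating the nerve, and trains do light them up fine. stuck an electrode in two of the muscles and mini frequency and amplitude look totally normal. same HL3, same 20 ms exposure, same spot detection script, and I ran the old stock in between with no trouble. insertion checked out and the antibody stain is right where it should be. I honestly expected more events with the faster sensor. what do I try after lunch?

Your knock-in probably makes too little sensor, and a faster indicator won't make up for too few photons. One endogenous copy can give far less than GAL4/UAS, and needing stimulation to find junctions fits that. Trains and antibody staining can both look fine at levels too low to show minis. With normal electrical minis, the events are there but buried in noise. The briefer 8f flashes may add to this by lasting only a frame or two.

After lunch, I'd try these:

1. Compare resting counts above background in existing movies from both stocks, and watch the 8f ones as ΔF/F. If you see flashes the script misses, relax any minimum duration and retune the threshold, checking false positives outside the junction.
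2. Collect more photons. Focus using a train, use your highest NA objective, bin 2 by 2 and raise excitation two to four times, watching for bleaching. Keep 20 ms initially, as shorter exposures will be dimmer. Rising counts would confirm a detection problem.
3. If your HL3 is low in calcium, bring it to 1.5 to 2 mM for more influx per mini, matching it in controls.

Also set up a cross for homozygotes, which should roughly double the signal, and recheck their minis electrically. If that still falls short, use a direct muscle promoter line such as MHC-driven SynapGCaMP6f, or LexA/LexAop. Both leave GAL4 free for RNAi. Whichever you choose, check its counts against the old stock before trusting absolute rates.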